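Dear colleague,

A malaria researcher would naturally assume that parasites engineered to make a transport protein only when given a drug are normal while on it. Yet their transport can already be impaired, possibly through incomplete expression, so withdrawing the drug seems to do nothing.

Similarly, a pharmacologist trusts an inhibitor's inactive twin to reveal background toxicity. In some leukaemia lines the twin, for unknown reasons, kills more cells than the inhibitor. Both controls do what only the treatment should.

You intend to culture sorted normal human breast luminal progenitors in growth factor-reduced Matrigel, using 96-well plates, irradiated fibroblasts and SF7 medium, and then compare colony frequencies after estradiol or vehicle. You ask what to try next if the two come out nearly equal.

Your control also contains something active, which could conceal a response. Like the parasites' defect, the fibroblasts affect both arms. They can raise progenitor frequency themselves, probably explaining why a twofold hormone effect can dwindle to about 13%. Laboratories disagree, so check vehicle against input frequency.

Unlike that defect, feeders are easily omitted. Repeat with 50,000 progenitors alone per well, where they can persist for two weeks. Check responsiveness with PGR, GREB1, H19 and ESR1 at 24 hours, and consider day seven too. Although estradiol usually induces PGR, please don't abandon a culture merely because PGR and TFF1 stay flat.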